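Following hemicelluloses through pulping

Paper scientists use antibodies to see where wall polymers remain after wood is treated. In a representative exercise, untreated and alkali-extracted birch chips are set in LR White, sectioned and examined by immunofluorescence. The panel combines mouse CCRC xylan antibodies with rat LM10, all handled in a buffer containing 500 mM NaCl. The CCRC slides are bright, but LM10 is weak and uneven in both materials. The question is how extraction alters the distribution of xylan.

A mixed panel may need two buffers. LM and JIM antibodies can label unreliably at the salt concentration that suits the CCRC series, so weak LM10 fluorescence here establishes neither xylan loss nor a defective secondary.

Wash LM10 slides, and dilute their secondary, in 10 mM potassium phosphate, pH 7.2, containing 100 mM NaCl. The diluent matters because bound primary remains immersed in it throughout incubation. It is sensible to use this buffer for the earlier steps as well. Process CCRC slides separately at 500 mM, treat extracted and untreated wood alike, and document both recipes.

The practice derives from one group's observations on Arabidopsis and needs confirming in wood. Compare the two concentrations on replicate consecutive sections, changing nothing else in labeling or imaging. Run a known positive tissue and a no-primary background control under each condition.

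Where specific fluorescence improves in low salt, repeat the extraction comparison in that buffer. Where the positive tissue is always weak, test the antibody reagents. Where only the birch remains weak in low salt, report low epitope accessibility, which can occur even in xylan-rich walls.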